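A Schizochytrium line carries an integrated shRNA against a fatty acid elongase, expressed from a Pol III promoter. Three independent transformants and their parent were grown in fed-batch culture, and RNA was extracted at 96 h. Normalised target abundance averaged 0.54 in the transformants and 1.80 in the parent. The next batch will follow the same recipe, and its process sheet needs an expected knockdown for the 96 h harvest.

The usual approach carries the measured knockdown straight into the forecast, and its flaw is that it ignores any difference in culture age. To see when that matters, consider how the readings arise.

At age t, the parent holds target mRNA at a level R_parent(t). Silencing lowers this by a fraction K(t), so R_shRNA(t) = R_parent(t) × [1 − K(t)]. Rearranging gives K(t) = 1 − R_shRNA(t)/R_parent(t).

A forecast can then be written as K(harvest) = K(sample) − D, where D is the silencing lost between those ages. In Schizochytrium, D tends to be positive even with a steady promoter, possibly because there is no RNA-dependent RNA polymerase to amplify the signal. Between 24 and 96 h, a provisional value is 0.20, inferred from what adding that enzyme restores.

Here, sampling and harvest both fall at 96 h under the same recipe. Any fading is already contained in the reading, so D = 0 and the ordinary calculation holds:

K(96) = 1 − 0.54/1.80 = 0.70.

Enter 70% on the sheet, together with the spread among transformants.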